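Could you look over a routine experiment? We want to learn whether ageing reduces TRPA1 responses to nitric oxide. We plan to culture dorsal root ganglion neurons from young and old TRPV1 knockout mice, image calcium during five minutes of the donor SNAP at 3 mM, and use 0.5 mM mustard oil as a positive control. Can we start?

Your design removes one pathway to get a clear view of another. Pathways often rely on each other, so the removal can damage what you came to study. Virologists meet this with the RNA export protein Rev: a mutation meant to stop it binding itself also disturbs its nuclear location, halting export that should have survived.

Your intended survivor is TRPA1. If it is already barely responsive in the young knockouts, both ages will sit at background, and you could wrongly report that ageing does nothing.

Neurons lacking TRPV1 can lose nearly all their slow TRPA1 responses to SNAP while still passing that mustard oil control. Reports are inconsistent across labs and agonists, so check before spending aged animals. Measure response amplitude and frequency in young knockouts and in wildtype cells, with and without the TRPV1 blocker BCTC, added at 1 µM three minutes early. If knockouts hover near 1% while blocked cells respond well, compare ages in wildtype cultures under BCTC.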